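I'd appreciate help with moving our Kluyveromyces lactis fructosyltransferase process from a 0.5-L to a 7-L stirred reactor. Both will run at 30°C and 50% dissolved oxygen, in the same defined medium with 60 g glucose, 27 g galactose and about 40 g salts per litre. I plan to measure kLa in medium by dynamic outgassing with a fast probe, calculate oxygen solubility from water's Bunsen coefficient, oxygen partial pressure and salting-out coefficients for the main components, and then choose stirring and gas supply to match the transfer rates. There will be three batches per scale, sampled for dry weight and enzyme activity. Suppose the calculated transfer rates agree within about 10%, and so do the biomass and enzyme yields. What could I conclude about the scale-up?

I first want to know what the calculated transfer rate really responds to. The probe senses oxygen partial pressure, and outgassing gives kLa from how quickly that signal recovers, so solubility doesn't enter the measurement. It comes in afterwards, as a multiplier on kLa and the driving force.

Could that multiplier be wrong in such a concentrated medium? Sugars and salts at these levels might lower solubility by roughly a quarter, and summed salting-out coefficients could miss the true value by perhaps 5–15%. But both reactors contain the same medium at the same temperature, so the error multiplies both rates equally and cancels in their ratio. To hide a mismatch it would have to differ between vessels. Sugar consumption changes solubility, but similarly in similar batches, and the extra liquid depth at 7 L adds only about 1–2% to the pressure. The uncertainty affects the absolute rates and leaves the comparison intact.

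I also wonder whether cells and antifoam could shift kLa away from its value in fresh medium. They could, though probably in the same direction at both scales. If the scale-up had really failed to supply enough oxygen, I would expect the larger vessel to fall below its 50% setpoint at peak demand, with a likely change in biomass or enzyme yield. Dry weight and activity are measured independently of the solubility calculation, so an error there cannot manufacture their agreement.

I would therefore conclude that the process had transferred successfully from 0.5 to 7 L, with oxygen transfer, biomass and enzyme yields comparable to about 10% under these conditions. Matching transfer rates would have proved a workable criterion for this step. I would report the absolute rates as estimates based on calculated solubility, and I see no need to measure solubility to support that conclusion.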